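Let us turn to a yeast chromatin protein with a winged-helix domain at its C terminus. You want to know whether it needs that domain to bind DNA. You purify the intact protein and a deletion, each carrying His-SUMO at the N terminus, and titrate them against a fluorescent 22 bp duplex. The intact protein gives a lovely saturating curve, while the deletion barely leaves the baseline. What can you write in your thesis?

So far, you can write only about those fusions on that duplex. Imagine that the protein holds DNA with two hands, and the tag puts a mitten on one. The intact protein hangs on with its free hand and looks healthy. Delete that hand and it falls off, although the other, without the mitten, might have held. The same tag has had unequal effects, and testing it on the intact protein would never tell you.

So cut the tag off both proteins, and purify away the tag, protease and uncut material. If you cannot, make the pair again with the tag at the opposite end. Measure binding at 20, 40 and 60 bp, because a domain may show its value only when the DNA has room for several contacts. Changing either tag or length can flip your answer.

For every condition, divide the deletion's KD by the intact protein's KD. Where tagged and untagged ratios disagree, trust the untagged one. Write "required" only if binding disappears throughout. If it just weakens, write "contributes".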